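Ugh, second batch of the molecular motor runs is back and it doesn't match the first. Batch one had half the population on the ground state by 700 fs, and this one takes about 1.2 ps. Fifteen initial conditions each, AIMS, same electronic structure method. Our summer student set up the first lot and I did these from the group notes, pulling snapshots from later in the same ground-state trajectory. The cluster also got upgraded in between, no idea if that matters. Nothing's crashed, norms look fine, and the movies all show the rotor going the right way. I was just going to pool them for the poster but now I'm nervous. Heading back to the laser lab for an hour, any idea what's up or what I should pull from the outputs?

My best bet is ordinary sampling noise. With fifteen initial conditions and roughly exponential decay, each half-life is uncertain by 25 to 40%, so 700 fs versus 1.2 ps is only about one to one and a half standard errors apart. It would be more suspicious if each batch's individual decay times were tightly bunched.

Pull both sets of inputs, the settings echoed in the outputs, the starting geometries and velocities, each run's populations and the spawn logs. Then check these in order.

- Plot all thirty decay curves, colored by batch. Shuffle the batch labels a few thousand times, keeping each run intact, and see how often you get a gap this large. A few long-lived runs could explain it all.
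- Diff the inputs, since the group notes may not match what the student ran. Look at the spawning threshold, overlap limit, minimum spawning population, trajectory cap, time step and starting state. If you use FMS90, an overlap limit (omax) far above or below 0.4 to 0.6 can reject useful spawns. Missed spawns slow decay without spoiling the norm, so look for coupling peaks with no child. If settings differ, rerun the affected batch with those that catch the crossings.
- Compare starting torsions, ring pucker, kinetic energies and excitation gaps. The early snapshots may be unequilibrated, or the later ones in another conformer. Closely spaced snapshots also make the noise larger than my estimate. The fix is to resample across the whole equilibrated trajectory.

The upgrade is least likely. The most useful job to submit before you go is one fast run from batch one, with its original files and seed, plus a copy using your settings. If the original doesn't reproduce through the first spawn, investigate the build or changed defaults. If only your copy differs, it's the settings. Small late divergence is normal.

If those match and the starting ensembles look alike, pool all thirty and quote one half-life with a bootstrap interval. If it's unresolved by poster time, show both curves and say roughly 1 ps.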